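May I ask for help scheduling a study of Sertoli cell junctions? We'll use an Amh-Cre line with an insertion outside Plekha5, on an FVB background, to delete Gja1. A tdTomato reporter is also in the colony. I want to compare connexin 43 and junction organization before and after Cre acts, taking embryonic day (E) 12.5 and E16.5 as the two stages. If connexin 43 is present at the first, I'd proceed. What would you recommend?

The usual approach takes detectable protein as proof that Cre hasn't acted, but protein can remain in cells whose reporter has recombined. In Plekha5 AMH-Cre mice on mixed C57BL/6–129, ROSA26-YFP labels essentially all Sertoli cells by E12.5, ahead of the expected time. Protein from floxed Nr5a1 is present then and undetectable at E13.5.

Why the gap? Existing RNA and protein might outlast excision, or the reporter might recombine before the target does. The explanation isn't settled, and your plan is the same under either.

Results differ between labs, and those dates may not transfer to your line, reporter or gene, so measure your own. Stain for tdTomato at E12.5 and E14.5 in Cre-positive testes with wild-type Gja1, and compare the fractions of Sertoli cells labeled. Partial labeling already counts as Cre activity. If E12.5 is positive and you need the onset, try stepping earlier in search of a negative stage. Separately, co-stain connexin 43 and tdTomato across your stages, beside Cre-positive wild-type controls. Choose your "before" stage from the reporter and your "after" stage from the protein.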